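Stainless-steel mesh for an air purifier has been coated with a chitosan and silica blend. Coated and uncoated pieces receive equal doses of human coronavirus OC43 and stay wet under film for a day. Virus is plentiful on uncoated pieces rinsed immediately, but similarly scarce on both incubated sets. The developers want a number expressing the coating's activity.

A hasty report of zero activity would confuse matching the steel with doing nothing. To see why, work in mean log₁₀ titres per cm², where successive losses subtract.

Start from the immediate recovery, U₀. Let time remove d, bare mesh a further s, and coated mesh a further a. Then U = U₀ − d − s and C = U₀ − d − a, giving U − C = a − s. For OC43 on wet steel filter, s can reach several log, enough to cancel a large a.

The baseline reveals only d + s. Separating them requires an inert surface, so treat at least three plastic dishes identically, giving P = U₀ − d. Hence d = U₀ − P, s = P − U and a = P − C. This last, nonstandard quantity includes any exposed metal and retained virus.

To isolate the coating, make s approach zero. Dry 75 µL on each surface in a safety cabinet for about three hours, then titrate. Evidence across materials is thin, so verify that U is near P before assigning U − C to the coating.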